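At pH 6, a gut bacterium can grow happily with either succinate or 100 mM phosphate buffer, yet poorly with both. The buffer, there only to steady acidity, possibly makes the total burden of ions too great.

Likewise DMSO, a solvent for test compounds, can slow the RNA-cleaving enzyme RNase P when salt is low and the substrate resembles its natural one, perhaps by unsettling the RNA. Both additives are assumed passive, yet are abundant enough to shift the measurement.

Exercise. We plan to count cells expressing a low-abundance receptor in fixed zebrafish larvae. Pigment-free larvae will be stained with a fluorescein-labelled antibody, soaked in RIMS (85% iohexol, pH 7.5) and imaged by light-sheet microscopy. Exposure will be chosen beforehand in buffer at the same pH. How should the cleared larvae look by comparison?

Solution. Here the supposedly passive additive is iohexol, and emitted light replaces growth or cleavage as the measurement. Expect better transparency but probably fainter surface cells, with the weakest wrongly scored as negative.

That direction comes from a specific, unexplained fact: the more iohexol surrounds a xanthene dye such as fluorescein, the less signal it gives. The size of the loss in larvae needs measuring. Try OPTIClear, which cuts iohexol to 32% and restores refractive index with 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v, pH 7–8). For each medium, divide background-subtracted surface signal by that of the same cells in buffer, at identical settings. Expect only partial rescue, and choose the brightest medium that reaches your deepest cells.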